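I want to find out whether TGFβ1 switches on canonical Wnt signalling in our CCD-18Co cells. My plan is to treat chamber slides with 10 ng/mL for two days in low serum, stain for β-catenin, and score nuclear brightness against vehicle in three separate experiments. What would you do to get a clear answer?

Brightness alone can mislead, because this treatment raises nuclear and cytoplasmic β-catenin in CCD-18Co without activating canonical Wnt transcription. Results differ between labs, so test your own cells. Add DAPI and a whole-cell stain, subtract secondary-only background from each compartment, and divide the nuclear mean by the cytoplasmic mean. Measure AXIN2 mRNA too. Use APC knockdown as the ratio's positive control and 5 µM CHIR-99021 as AXIN2's. If TGFβ raises AXIN2, confirm activation with a TOP/FOP reporter. If nuclei brighten and the controls work, but neither readout rises, report accumulation without detectable activation.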